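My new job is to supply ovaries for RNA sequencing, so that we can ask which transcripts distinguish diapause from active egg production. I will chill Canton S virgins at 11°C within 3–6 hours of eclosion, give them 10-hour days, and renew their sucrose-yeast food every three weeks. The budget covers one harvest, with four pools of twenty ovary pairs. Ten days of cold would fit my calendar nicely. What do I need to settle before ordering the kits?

The harvest date matters most. At ten days, roughly half my females would have yolk, and their transcripts would enter every pool. That share drops below one in ten at three weeks, but waiting longer backfires: it returns to half at 6–9 weeks and reaches about 70% at twelve, without warming.

I couldn't borrow this timing for w1118, which has no trough. Another background would need its own series of dissections first. With one Canton S harvest, I'll collect on day 21 and check each ovary for yolk before pooling.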